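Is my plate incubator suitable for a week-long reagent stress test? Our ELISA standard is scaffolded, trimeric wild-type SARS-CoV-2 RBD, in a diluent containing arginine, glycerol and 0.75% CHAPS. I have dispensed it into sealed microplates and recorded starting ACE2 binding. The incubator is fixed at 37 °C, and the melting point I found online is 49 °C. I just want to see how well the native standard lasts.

A quoted melting point comes from heating a protein in one particular solution, and yours describes a detergent-free one. With 0.75% CHAPS, expect a midpoint around 37 °C. Your apparent twelve degrees of headroom vanish, and about half the standard starts out unfolded.

Find an incubator that holds 25 °C. Better still, first follow tryptophan emission from 20 to 95 °C in your diluent and in a CHAPS-free version. Read the midpoint where the barycentric mean wavelength changes fastest in the first transition. Keep the plates 10–12 °C lower, where the curve is still on its baseline.

Assay at 0, 1, 3 and 7 days against stock from −70 °C. If signal drops quickly, go cooler. Good signal alone won't prove continuous folding, because the protein may refold on your bench.

The blame on CHAPS is provisional, as other buffer differences could contribute. People working on other proteins see detergent shifts both upward and downward, so run that pair of curves whenever you change protein or detergent.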